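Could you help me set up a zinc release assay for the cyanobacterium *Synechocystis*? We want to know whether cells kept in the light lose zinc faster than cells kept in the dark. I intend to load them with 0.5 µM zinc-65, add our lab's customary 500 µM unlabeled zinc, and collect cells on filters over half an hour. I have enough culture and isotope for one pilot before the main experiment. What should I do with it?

Use the pilot to check the chase concentration. A large excess seems safe, but it is also a metal exposure that your counter cannot see. In zinc-replete, plasmid-free *Cupriavidus metallidurans* in buffer, a 1 mM zinc chase yields roughly 40% slower initial net efflux than 0.1 mM. It isn't established that this carries over to other species, so let your own cells guide the choice.

1. Load a single batch with tracer and sample it for starting counts, so that both arms begin alike.
2. Split it, giving one half your usual 500 µM zinc and the other 50 µM. The lower dose is still a hundred times the tracer, and that large excess needs to be preserved.
3. Filter both halves at matching times, under the same lighting.
4. Divide each count by the starting count and overlay the two time courses.

Whichever dose you adopt, use it in both light and darkness, and quote your results as net rates at that concentration. If 500 µM consistently leaves more label in the cells, try 50 µM first.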